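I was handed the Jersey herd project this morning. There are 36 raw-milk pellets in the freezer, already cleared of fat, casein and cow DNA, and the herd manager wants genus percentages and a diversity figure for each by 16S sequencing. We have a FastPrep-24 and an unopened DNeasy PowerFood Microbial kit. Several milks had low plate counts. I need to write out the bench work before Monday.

Ordinarily I would beat hard and trust a good amplicon yield, but that can shortchange Staphylococcus and Streptococcus and lower Shannon diversity with no warning on the gel. Their walls probably need weakening first. I'll add enzymes, keeping the beads and column because my low-count samples need the yield.

1. I'll resuspend each pellet in 450 µL Solution MBL with 100 U mutanolysin and lysozyme at a final 25 µg/mL. That is my reading of an ambiguous lysozyme dose, so I'll log it and stick to it.
2. I'll shake at 350 rpm for 30 minutes at 37 °C.
3. I'll add 10 µL proteinase K (12.5 mg/mL) and shake for another 30 minutes at 55 °C. Half an hour is enough for each digestion.
4. After 10 minutes at 70 °C, everything goes into a PowerBead tube for beating.
5. I'll finish the kit purification, leave 35 µL PCR-grade water on the column for a minute at room temperature, and spin for a minute at 13,000 × g.

How hard should I beat? Gentle treatment may miss Corynebacterium, but maximum force isn't automatically truer. Before touching the herd samples, I'll take a whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium through these steps. Some portions get 10 seconds at 4 m/s, and others get six 30-second runs at 6.5 m/s with a minute on ice halfway. Whichever lands nearer the known composition wins.

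Extra first-stage PCR cycles also cost diversity, so I'll use the fewest that reliably amplify my weakest milks.

Labs don't all see the same enzyme benefit, and greater evenness doesn't prove accuracy. I'll extract replicates of a spare milk with and without digestion, comparing genus shares, generalized UniFrac distances and exp(−Σ p ln p), with p being each taxon's share. A step goes only if the differences stay within replicate scatter.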